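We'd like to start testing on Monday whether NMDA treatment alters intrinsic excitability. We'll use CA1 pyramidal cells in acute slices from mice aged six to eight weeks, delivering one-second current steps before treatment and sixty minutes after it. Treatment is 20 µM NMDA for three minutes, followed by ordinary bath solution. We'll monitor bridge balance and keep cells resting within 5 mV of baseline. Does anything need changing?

Yes. You have an excitatory treatment with no active stop, and an acceptance rule that depends on recovery from it. When a stimulant clears slowly and the response helps to perpetuate itself, some cells may never come back. A recovery criterion then selects cells by how they responded.

For you, the probable loop is that NMDA remaining in the slice depolarizes the neuron, which relieves magnesium block and allows more current. Your 5 mV rule would remove the casualties without comment. If those are the more excitable cells, you would be drawing conclusions about CA1 from its quieter members.

Some neurons in slices of this age depolarize irreversibly after exactly your exposure and wash. Go directly from NMDA into 100 µM APV, its antagonist, for five minutes, and only then into ordinary solution. This ending still allows long-term depression. Include 1.3 mM magnesium and 1 mM ascorbate throughout, although their separate contributions are unmeasured. Give time-matched controls the APV step alone and compare changes between groups, since spike threshold can rise over an hour without NMDA. Report how many cells fail to repolarize in each group, and if failures continue, check when APV actually reaches the chamber.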